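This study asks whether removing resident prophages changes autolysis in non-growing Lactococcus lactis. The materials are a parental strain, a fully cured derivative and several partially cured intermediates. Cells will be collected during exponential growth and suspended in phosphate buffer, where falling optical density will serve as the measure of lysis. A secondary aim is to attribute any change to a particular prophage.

Designate the parent versus cured contrast in detergent-free buffer at 37 °C as a primary comparison. Embed it in a design crossing 30 and 37 °C with zero and 0.05% Triton X-100. Warming encourages lysis without the detergent permeabilization that can make different strains behave alike, whereas unsupplemented buffer at 30 °C may yield too little signal.

Divide at least three independent cultures per strain among all four conditions, with one plate per temperature. If wells run short, sacrifice heat-killed controls before either 37 °C condition. Record OD600 at 15-minute intervals and express lysis as 100 × (1 − ODt/OD0), using blank-corrected values at time t and at the start. Assess each contrast against between-culture variation and replicate on a second day.

Conditions in which neither strain lyses appreciably will be reported as uninformative. Intermediates will be tested wherever the strains separate, and any assignment will be confirmed by restoring the prophage. Either direction of change is admissible. No effect size is assumed, because the rationale rests on one strain family.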